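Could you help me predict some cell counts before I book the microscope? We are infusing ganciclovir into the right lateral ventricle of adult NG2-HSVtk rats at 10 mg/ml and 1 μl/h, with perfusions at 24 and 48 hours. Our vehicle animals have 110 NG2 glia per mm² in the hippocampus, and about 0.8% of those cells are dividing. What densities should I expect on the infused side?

Your counts will arise from a chain reaction. Ganciclovir kills dividing NG2 glia, neighbors divide to replace them, and the continuing infusion kills those too. This appears fast enough to reach virtually every cell within two days, so don't temper your forecast with the 0.8%.

Multiply control density by roughly 0.15 at 24 hours and under 0.01 at 48. Expect about 17 cells per mm², with wide scatter, and then one or fewer. Results differ between labs, so confirm this by counting NG2/Olig2 double-positive cells in your first animals.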